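A system driven much harder than it needs can conceal a substantial inhibition. Consider the defence proteins that interferon sends to parasite vacuoles. A kinase can reduce their recruitment, yet strong induction hides this, possibly because there is too much target for the kinase to handle. And a vacuole that loses much of its coating still counts as positive. Both stimulus and scoring decide what we can see.

Now try this plan.

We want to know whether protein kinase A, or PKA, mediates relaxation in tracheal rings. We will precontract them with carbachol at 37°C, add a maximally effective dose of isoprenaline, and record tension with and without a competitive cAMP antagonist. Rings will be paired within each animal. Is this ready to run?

Notice that everything rests on one endpoint under full drive, where lost activity may never register. Isoprenaline corresponds to the heavy induction, and a relaxed ring to the positive vacuole. If a little PKA relaxes the ring completely, we could wrongly call the kinase dispensable.

In cultured vascular muscle, such an antagonist abolishes phosphorylation evoked by a cAMP analog and partly reduces that evoked through a receptor, yet spares the maximal functional response. Reserve belongs to the individual readout. For trachea this is a suspicion, so amend the plan to check it. Run full isoprenaline curves, and blot PKA substrates after isoprenaline and after a matched dose of 8-Br-cAMP. Look for weaker bands and a rightward shift, even if maximal relaxation survives.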